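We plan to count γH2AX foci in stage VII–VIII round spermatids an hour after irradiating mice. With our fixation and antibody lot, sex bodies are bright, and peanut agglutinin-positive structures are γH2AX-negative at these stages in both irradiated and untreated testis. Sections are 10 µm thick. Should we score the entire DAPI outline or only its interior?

Trimming an outline helps when a stained neighbor spills signal across it. In spermatids that could be the acrosome, which anti-γH2AX may bind, adding false breaks to the count. The cross-reaction is unconfirmed and labs' observations differ, so each lab should check with an acrosome marker. Sex bodies and no-primary slides can't reveal it.

Your description already contains that check. Peanut agglutinin marks acrosomes, and your antibody leaves them unstained at the stages and under the conditions you will score. There is no acrosomal signal to exclude, and trimming would only discard real peripheral foci. Use the entire DAPI outline and count as usual.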